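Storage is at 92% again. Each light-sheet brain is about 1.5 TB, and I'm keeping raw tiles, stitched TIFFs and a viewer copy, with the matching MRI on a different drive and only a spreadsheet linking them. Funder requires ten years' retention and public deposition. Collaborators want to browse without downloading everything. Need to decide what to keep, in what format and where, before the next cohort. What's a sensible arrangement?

Keep one stitched, multiscale OME-Zarr per brain as both your analysis and viewer copy, and move the raw tiles to cold storage. Served over HTTPS or institutional S3, it lets collaborators browse in Neuroglancer or napari, fetching only what they view. Start with lossless Zstandard compression, which often roughly halves the size, and chunks of 128 voxels per side, sharded to keep file counts manageable.

Archive the compressed tiles with checksums, acquisition metadata and stitching transforms in two locations. Institutional tape is usually cheapest for ten years. Cloud archive works if you have none, but budget for retrieval fees. Delete the TIFFs and old viewer copies once you've verified the conversion voxel for voxel and tested a restore.

Put the MRI, as NIfTI with the scanner originals retained, in the same BIDS dataset as the microscopy, with one ID per brain. Your spreadsheet becomes participants.tsv, and registration transforms go under derivatives.

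For deposition, I'd approach DANDI, which takes BIDS and OME-Zarr and supports remote viewing, so it may cover your hosting too. BioImage Archive is a good alternative, particularly with a European funder. Ask now about total volume, embargoes and whether they'll take raw tiles.

At 92% you may lack room to convert, so archive the oldest tiles first, then take one brain through the whole process before the cohort arrives.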